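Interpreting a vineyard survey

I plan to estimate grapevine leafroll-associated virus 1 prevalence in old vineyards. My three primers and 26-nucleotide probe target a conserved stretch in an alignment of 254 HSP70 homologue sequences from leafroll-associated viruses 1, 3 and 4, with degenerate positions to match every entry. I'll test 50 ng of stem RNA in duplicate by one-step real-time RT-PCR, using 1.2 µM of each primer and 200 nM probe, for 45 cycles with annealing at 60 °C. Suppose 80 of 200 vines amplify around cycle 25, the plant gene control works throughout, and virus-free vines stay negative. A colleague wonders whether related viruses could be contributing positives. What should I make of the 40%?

If 40% proved wrong despite good controls, the likely fault would be the identity of the amplified virus. The plant control shows that the RNA is amplifiable, and virus-free vines show that host material gives no signal. Neither tests a vine carrying a different leafroll virus.

Working backwards leads to the alignment. The primers and probe were made to match every entry from viruses 1, 3 and 4, so all three should amplify by design. Annealing at 60 °C cannot reject a matched target, and a signal at cycle 25 suggests ample template without identifying it. Just 20 positives lacking virus 1 would lower its prevalence to 30%. An error that large or larger is quite plausible, since virus 3 is often the commonest leafroll virus in old vineyards.

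The colleague is right. The 40% estimates the proportion of sampled vines carrying at least one of viruses 1, 3 or 4, and virus 1 could account for anywhere from none to all of those positives. The 80 positive extracts should be retested with a virus 1-specific assay, checked against material containing only virus 3 or 4, and the confirmed count divided by 200.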